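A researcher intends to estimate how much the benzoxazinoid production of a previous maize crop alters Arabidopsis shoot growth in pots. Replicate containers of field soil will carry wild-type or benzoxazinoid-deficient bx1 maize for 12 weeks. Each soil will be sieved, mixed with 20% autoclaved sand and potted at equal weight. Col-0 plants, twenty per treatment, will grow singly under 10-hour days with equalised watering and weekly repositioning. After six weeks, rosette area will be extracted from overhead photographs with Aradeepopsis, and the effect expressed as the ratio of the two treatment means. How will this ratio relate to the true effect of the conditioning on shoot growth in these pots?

I'll trace the effect from the maize to the photograph. The maize leaves behind benzoxazinoids, their breakdown products and an altered microbial community. Sieving removes coarse roots and some adhering soil, but most of the conditioned material passes through. Sand dilutes both soils equally, and since the question concerns growth in these pots, that dilution is part of the effect being estimated. Any compounds that decay or microbes that multiply afterwards also belong to it.

Next, the Arabidopsis turns those conditions into tissue. Some carbon goes into roots, but the target is the shoot. Some could go into flowering stems that an overhead image would miss, but Col-0 under 10-hour days should still be largely vegetative at six weeks. Growing plants singly keeps neighbours from hiding each other.

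Then the shoot becomes pixels, and here I could lose something. The camera misses leaf thickness, foreshortens tilted leaves and counts overlapping ones once. A loss of the same fraction in both treatments cancels in the ratio. To mislead me, the soils would have to change posture or thickness by about as much as they change growth. With one genotype, shared lighting and equalised water, I see little reason for that in these fairly flat rosettes.

Overlap does increase with size, so I should put a rough number on it. If the smaller plants hide 10% of their leaf area and the larger ones 13%, a true ratio of 1.25 reads as about 1.21. That is a slight compression, with the same biological conclusion.

I therefore expect the ratio to be a good estimate of the true effect on shoot growth in these pots, right in direction and close in size, perhaps slightly nearer to one than a mass ratio would be. I would go ahead as planned and report it as a ratio of projected rosette areas.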